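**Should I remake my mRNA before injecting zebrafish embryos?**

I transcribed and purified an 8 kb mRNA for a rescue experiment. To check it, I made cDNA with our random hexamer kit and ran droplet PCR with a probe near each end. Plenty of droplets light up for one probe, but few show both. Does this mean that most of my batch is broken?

**Best answer:** Single-positive droplets arise even from intact RNA, because hexamers copy its ends into separate cDNAs. Try one-step RT-ddPCR, which partitions the RNA before copying and can approach electrophoresis at your length.

Correct for chance pairing: linked copies per droplet equal ln[q₀/(q₅q₃)], using the fractions of droplets that are double-negative, 5′-negative and 3′-negative. Divide by −ln(q₃) for the intact share of 3′-bearing molecules.

Either workflow can undercount, and labs disagree for unknown reasons, so test RNA of known integrity before discarding anything.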